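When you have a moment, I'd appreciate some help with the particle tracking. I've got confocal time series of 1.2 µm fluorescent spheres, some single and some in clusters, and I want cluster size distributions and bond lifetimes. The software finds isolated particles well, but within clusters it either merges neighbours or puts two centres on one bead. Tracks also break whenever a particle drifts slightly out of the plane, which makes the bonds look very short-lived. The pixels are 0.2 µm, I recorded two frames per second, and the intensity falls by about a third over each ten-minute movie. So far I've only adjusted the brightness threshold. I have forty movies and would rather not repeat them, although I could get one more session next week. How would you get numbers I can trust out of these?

You can probably rescue these by fixing detection first, then linking. Six pixels per diameter is workable, but thresholding can't reliably separate touching beads.

- Correct bleaching by normalising each frame to the typical in-focus bead brightness.
- Use a size-aware detector. In trackpy, start with a diameter of 5 or 7 pixels and a minimum separation of 4 to 5. Increase smoothing for double centres and reduce it for merges. If merging persists, fit overlapping bead profiles simultaneously.
- Link with a search range of about 4 to 5 pixels and a memory of 3 to 5 frames.
- Form bonds below about 1.4 µm and break them only beyond 1.7 µm for three frames, adjusting these to the first minimum of your pair correlation function.
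- Treat a vanished bead as unknown, never as a broken bond. Use Kaplan-Meier survival curves, censoring lost tracks and movie ends.

Check against twenty hand-counted frames and some bonds followed by eye, then freeze the settings for all forty movies. Vary the cutoffs and memory to test robustness, and bootstrap by movie for error bars.

Single planes undercount three-dimensional clusters, so report apparent sizes. Keep next week's session for z-stacks to measure that bias, plus a few movies at ten frames per second to check for missed unbinding.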